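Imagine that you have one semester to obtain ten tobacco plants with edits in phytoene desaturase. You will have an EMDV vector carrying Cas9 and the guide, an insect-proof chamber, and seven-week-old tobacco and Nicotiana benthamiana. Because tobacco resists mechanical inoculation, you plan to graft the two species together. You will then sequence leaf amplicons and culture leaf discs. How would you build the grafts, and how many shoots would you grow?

Many of you will want tobacco on top, reasoning that sap flows toward a growing shoot. Yet its leaves are edited about three times as much when it sits at the bottom. Rootstocks probably get more widely infected, though leaf age could also explain it. You won't be warned by dying grafts, because nearly all survive in both directions.

So cut a wedge of N. benthamiana and set it into a tobacco rootstock. Let it knit for a week, and then rub your infected sap on two leaves of the scion. About a month later, take the young tobacco leaves that show symptoms.

Now suppose that those leaves read 50%. Will twenty shoots give you ten edited plants? No, you should expect about five, because the rate among regenerants is roughly half the rate in the leaf. You need at least forty, or sixty if all ten must be complete knockouts.

Put tobacco at the bottom, plan on forty shoots or more, and correct that number after genotyping the first two dozen.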